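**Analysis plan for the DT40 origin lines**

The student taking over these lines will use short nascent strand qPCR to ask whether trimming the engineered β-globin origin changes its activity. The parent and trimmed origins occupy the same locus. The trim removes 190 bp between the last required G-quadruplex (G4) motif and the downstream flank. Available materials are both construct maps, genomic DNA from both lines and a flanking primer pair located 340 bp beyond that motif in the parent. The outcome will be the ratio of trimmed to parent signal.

Most people would begin by running the existing pair on both lines. That would measure the parent at 340 bp and the trimmed origin at 150 bp. In this system, the shortened origin reads about twice as high at the nearer position as at the original spacing, so most of an apparent gain would come from amplicon placement.

Why does the nearer amplicon read higher? The difference alone does not identify a mechanism or show that signal peaks on the motifs. The design does not depend on the explanation, because equal spacing removes most of the excess regardless.

The student will proceed as follows.

1. Confirm both distances on the edited maps, counting 3′ along the G-rich strand with the same landmarks.
2. Design a pair about 190 bp further into the trimmed line's flank, restoring roughly 340 bp.
3. Calibrate each pair on its own line's genomic DNA, so that efficiency cannot mimic position.

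The reported ratio will be the trimmed line's signal with the new pair divided by the parent's with the existing pair.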